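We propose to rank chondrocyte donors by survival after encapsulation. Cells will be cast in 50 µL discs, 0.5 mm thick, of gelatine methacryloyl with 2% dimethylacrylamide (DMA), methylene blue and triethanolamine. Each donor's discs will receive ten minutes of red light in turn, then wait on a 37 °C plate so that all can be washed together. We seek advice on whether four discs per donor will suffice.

Oxygen starvation is an obvious concern in gels, but is unlikely at half a millimetre. My concern is the unequal wait between setting and washing. A freshly set polymer can hold a large reserve of harmful starting material, and anything living inside continues to be dosed until that is removed. Here most of the DMA may remain free, and the first donor's cells will spend longest warm in it. Casting order could masquerade as donor quality, and extra discs would only make the false ranking more precise.

In fibroblasts, cold greatly reduces DMA toxicity, probably by slowing entry into cells, and speed followed by warm washing gives too little protection. For chondrocytes this is only a suspicion, so first check their cold tolerance and compare cold and room-temperature processing on days 0, 1 and 7. In the cold arm, cure at 4 °C, immediately wash twice for ten minutes in 3 mL per disc at that temperature, and supply fresh medium before warming. Measure stiffness in both arms, as some gelatine methacryloyl gels cure stiffer after chilling. If survival improves, adopt the cold routine with equal chilling time for every donor, and choose the number of discs from its variability.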